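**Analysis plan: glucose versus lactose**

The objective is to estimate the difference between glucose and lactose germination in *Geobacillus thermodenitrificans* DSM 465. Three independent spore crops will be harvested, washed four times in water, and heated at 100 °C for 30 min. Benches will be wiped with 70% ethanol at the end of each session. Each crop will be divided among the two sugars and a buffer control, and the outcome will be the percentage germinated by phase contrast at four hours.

**Basis for the preparation.** In this strain, heat activation essentially abolishes the response to both sugars when the spores have first been purified with ethanol, which is an activation treatment in its own right. These crops are purified in water, and the ethanol touches only the benches after work. Heat is therefore their sole activation, and the standard procedure will be followed.

**Procedure.**

1. Each crop will be sporulated in liquid TYE at 55 °C and 250 rpm for four days.
2. Spores will be pelleted at 3345 × g for 20 min at 4 °C and given their four water washes.
3. Suspensions will be held at 100 °C for 30 min and then on ice for 15 min.
4. Each crop will be divided into three tubes at OD600 0.4–0.6 in 25 mM HEPES, pH 7.4, containing 100 mM glucose, 100 mM lactose or no sugar.
5. All tubes will be incubated for 4 h at 55 °C.
6. From each tube, 100–150 spores will be classified as bright, grey or dark.

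**Calculation.** Percentage germination will be 100 × (dark + grey) / total spores scored. The response to each sugar will be its percentage minus that of the buffer control from the same crop. The primary contrast will be glucose minus lactose, in percentage points, calculated within each crop. The crop is the unit of replication, so there will be three paired differences.

**Interpretation and reporting.** Germination above the buffer control will be read as a response to the sugar. Values below 100% will be retained as measured, since properly activated spores do not always germinate completely. All three crops will be heat-activated as planned, and the report will give their individual percentages together with the mean paired difference and its 95% confidence interval.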